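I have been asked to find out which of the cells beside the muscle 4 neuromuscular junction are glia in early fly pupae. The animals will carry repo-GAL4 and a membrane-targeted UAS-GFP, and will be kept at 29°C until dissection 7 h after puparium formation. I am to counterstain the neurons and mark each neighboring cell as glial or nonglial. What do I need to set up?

These are the conditions in which repo-GAL4 alone leaves at least half of the junctions undismantled. If I were testing whether glia are needed for dismantling, I would have to judge the manipulation against driver-only pupae.

My job, though, is just to name cells. A glial cell remains glial whether or not the junction beside it has come apart, so an extra control cross would not change my answer. I will make the one reporter cross, stain as planned, and identify the glia by their GFP.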